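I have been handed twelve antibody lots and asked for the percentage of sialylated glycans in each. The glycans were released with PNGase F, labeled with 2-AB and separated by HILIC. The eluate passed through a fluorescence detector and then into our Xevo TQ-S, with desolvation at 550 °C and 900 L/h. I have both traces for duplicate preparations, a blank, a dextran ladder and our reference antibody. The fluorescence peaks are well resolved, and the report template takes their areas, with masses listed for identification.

A hasty report could mark these sialylation values as underestimates because the source was hot. Before I add that warning, I should check whether the source could have affected them.

Heat and gas matter when abundances come from ion signals, as in glycopeptide MRM. Sialic acid can be lost during spraying and drying, so larger forms read low and smaller ones read high, even when changing the cone voltage does nothing. That would call for optimizing desolvation temperature, gas flow and capillary voltage together against a measure of the loss.

My abundances, however, come from fluorescence, and that detector sits upstream of the source. Each glycan has been measured before it is sprayed. Every glycan also carries one label, so ordinary area normalization is appropriate. I will process the lots as usual.

1. I will inspect the blank for interfering peaks and confirm that the largest sample peaks are within the detector's linear range.
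2. I will convert retention times to glucose units with the dextran ladder, assign peaks against the reference antibody and use the masses as supporting evidence.
3. I will integrate all fluorescence traces with the same baseline rules, leaving out free label and reagent peaks.
4. I will calculate each glycan's percentage as 100 times its area divided by the total glycan area.
5. I will add the percentages of all sialylated glycans in each preparation.
6. I will check that the duplicates agree and that the reference antibody falls within its established range, then report the mean for each lot.

The source settings can stay as they are. Provided those routine checks pass, the existing runs answer the question, and I can fill in the template today.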